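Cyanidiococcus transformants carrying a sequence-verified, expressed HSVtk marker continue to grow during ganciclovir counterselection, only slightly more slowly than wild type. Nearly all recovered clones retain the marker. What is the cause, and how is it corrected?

The likeliest cause is that ganciclovir is a poor counterselection drug in Cyanidiococcus, even though it works in Galdieria. The reason for the difference isn't known. Marker-bearing cells are merely slowed, so the rare cells that have lost the marker never take over.

The correction is to switch to 5-fluorodeoxyuridine (FUdR, not 5-fluorouracil or 5-FOA) at 10 µg/mL in acidic liquid medium such as MA. HSVtk converts it to FdUMP, which kills by inhibiting thymidylate synthase. That dose is for haploid cells with a CAT-HSVtk fusion and may vary with strain, so compare transformant and wild type in twofold steps around it, with no-drug controls. Choose a condition that kills most transformant cells by day 7 while wild type survives.

Then grow the cells for a week without positive selection to allow excision, and counterselect at low density, still without the antibiotic. Keep the apparently dead culture, as recombinants grow out at about three weeks. Clone the survivors and confirm marker loss by flanking PCR, internal PCR and restored antibiotic sensitivity.

If FUdR only slows growth, try another HSVtk substrate such as brivudine. If no analogue discriminates, the kinase may be expressed but inactive or mislocalized, particularly in a fusion with a chloroplast-targeted marker. Express it separately in the cytosol, or fall back on URA5.3 with 5-FOA in an auxotrophic background. If cells die but no marker-free clones emerge, check the direct repeats and look for a second insertion.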